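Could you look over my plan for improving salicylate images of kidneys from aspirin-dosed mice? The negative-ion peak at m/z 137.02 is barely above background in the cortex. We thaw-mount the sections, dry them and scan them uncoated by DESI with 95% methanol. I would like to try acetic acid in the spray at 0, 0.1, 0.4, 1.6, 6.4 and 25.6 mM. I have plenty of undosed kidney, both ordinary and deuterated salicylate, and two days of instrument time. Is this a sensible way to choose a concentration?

Yes, your fourfold series is a sensible first screen. Wide spacing becomes risky when an additive alters how a MALDI matrix crystallizes. Peracetic acid in sprayed norharmane, for instance, helps salicylate near 5 mM but hurts at twice that, so it calls for close steps and microscopy. You are scanning uncoated sections by DESI, which leaves no matrix crystals to alter. Your first need is to find the right order of magnitude.

1. Dry equal droplets of salicylate onto the cortex of undosed sections, using an amount that gives a clear, unsaturated peak. Prepare at least three spots per solvent, and leave some tissue unspotted.
2. Make all six solvents with the same methanol content. Hold flow, gas pressure, voltage, sprayer geometry and scan speed constant.
3. Run the additive-free solvent first and work upward, flushing until the background settles after each change. Use fresh spots every time, because scanning removes analyte.
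4. Flush thoroughly and repeat the additive-free solvent at the end to check for drift.
5. Divide the mean spot intensity at m/z 137.02 by the additive-free mean, and compare background on unspotted tissue too. Use salicylate's own intensity, since a ratio to the deuterated standard would hide any gain they share.
6. Take the lowest concentration whose signal relative to background matches the best within replicate scatter. If the response is still climbing at an end of the range, extend the series. If nothing beats the control, keep your present solvent.
7. Image a dosed kidney with your choice. Check that anatomical boundaries remain sharp, confirm the fragment at m/z 93.03, and verify that undosed kidney is blank.
8. If you need concentrations, apply the deuterated standard evenly and calibrate the intensity ratio on kidney tissue.

Spend the first day on the screen and the second on the dosed sections.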